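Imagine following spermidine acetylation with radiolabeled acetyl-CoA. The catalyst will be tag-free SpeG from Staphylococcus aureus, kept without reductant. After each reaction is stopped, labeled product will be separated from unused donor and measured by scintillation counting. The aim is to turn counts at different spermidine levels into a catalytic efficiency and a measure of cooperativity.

Blank-corrected counts C equal the moles of product multiplied by the counts per mole a and the recovered fraction f. For volume U and time t, the rate is therefore v = C/(afUt), provided accumulation is linear. Fitting v/[E] = kcat·Sʰ/(Kʰ + Sʰ) against spermidine concentration S gives the apparent efficiency kcat/K and Hill coefficient h.

Nothing in this conversion corrects for how the reaction was assembled. Yet polyamine pre-incubation, detergent, cooling, less enzyme and more acetyl-CoA together raise this enzyme's apparent efficiency over a thousandfold above that from adding untreated enzyme last at 37 °C without detergent. Spermidine remains cooperative, but less so. Since the gain has not been traced to one change, carry them all over:

1. Mix albumin-free buffer from 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100.
2. Keep enzyme in it at −80 °C and 100 µg/mL with 4 mM spermidine, setting some aside without polyamine.
3. Dilute to 100 nM monomer in buffer with 0.4 mM spermidine, then twentyfold into buffer with twice each intended concentration. Span up to 1.5 mM final, including roughly 10 µM carryover. Check whether standing longer affects rates, as no holding time is established.
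4. Initiate 50 µL with 50 µL of 2 mM total acetyl-CoA, including tracer, in 70 mM Bicine pH 8.0. React for five minutes at 22 °C.
5. Stop, separate and count alongside enzyme-free blanks. These amounts come from thiol detection, so verify your own quench, recovery and signal.
6. Confirm that counts grow linearly at low spermidine. Otherwise, first try reducing enzyme or time.
7. Compare the Hill fit with Michaelis–Menten, where h = 1.

Assay the set-aside enzyme under otherwise identical conditions before attributing anything to pre-incubation or abandoning it. Take your constants from the complete procedure, and state its conditions and mixing sequence.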